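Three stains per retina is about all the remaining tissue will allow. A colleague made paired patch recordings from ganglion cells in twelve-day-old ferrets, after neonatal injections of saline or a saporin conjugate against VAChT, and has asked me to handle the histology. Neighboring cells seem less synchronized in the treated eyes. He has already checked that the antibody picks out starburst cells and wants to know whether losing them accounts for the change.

The natural first choice would be ChAT, a stain for nearby amacrine cells, and Brn3a, with a glance at the photoreceptors. But all of that could look reassuring with most horizontal cells gone. They sit in another layer and can be hit as hard as the target. His antibody check doesn't exclude this, since binding to fixed tissue doesn't predict which developing cells will die.

So calretinin gets my second slot, because it shows both ferret horizontal cell types and some ganglion cells. I'll cut through the whole depth at matching eccentricities, add DAPI for thickness, and keep a separate count of the cells bordering the outer plexiform layer. For each class I want cells per millimeter per animal, then one minus the treated-to-control ratio, placed beside the starburst figure. I'll hold back a few sections for calbindin in case calretinin has merely faded.

This collateral loss is thinly documented, and our kits may have escaped it. If they haven't, I'll tell him that any drop in synchrony is a treatment effect, and that implicating starbursts will take a more selective experiment.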